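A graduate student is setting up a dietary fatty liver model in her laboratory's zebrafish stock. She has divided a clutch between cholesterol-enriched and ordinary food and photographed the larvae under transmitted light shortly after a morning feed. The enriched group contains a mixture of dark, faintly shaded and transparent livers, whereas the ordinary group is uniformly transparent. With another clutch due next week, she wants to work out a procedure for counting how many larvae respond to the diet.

A larva's liver opacity depends on both its diet and the time since its last meal. Lipid droplets scatter light, making a fatty liver look dark, and in cholesterol-fed larvae this darkness becomes stronger and more consistent over two days without food. Fat may be moving in from other tissues, although that is unproven.

It follows that, when controls are clear, the observed dark fraction equals the responding fraction multiplied by the share of responders visible at that moment. That share is roughly two thirds just after feeding, only slightly higher a day later, and close to one after two days. The count therefore approaches the desired answer after about 48 hours of fasting. Photographing more fed larvae would only make an underestimate more precise, and doubling the cholesterol still leaves many clear.

The procedure follows from that interval.

1. From day 5, feed 4% cholesterol by weight twice daily. Prepare the sibling controls' food identically, omitting the added cholesterol.
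2. Give the final meal at 08:00 on day 12, and put both groups in clean, food-free water at 10:00.
3. Leave them unfed until 10:00 on day 14, then anesthetize and photograph them with constant illumination, exposure and white balance.
4. Count dark livers and calculate R = mean liver gray value / mean adjacent muscle gray value. Muscle supplies an internal brightness reference, so R falls as the liver darkens.
5. Make sure the fasted controls are clear, since prolonged starvation can create steatosis by itself. Confirm fat in a subset with Oil Red O or a lipid droplet reporter.

Because the evidence for the timing is limited, she should also track some larvae in separate wells at 0, 24 and 48 hours and adopt the interval that best distinguishes the diets. She should report fasting-associated steatosis and state that interval. Going beyond 48 hours has no demonstrated advantage.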